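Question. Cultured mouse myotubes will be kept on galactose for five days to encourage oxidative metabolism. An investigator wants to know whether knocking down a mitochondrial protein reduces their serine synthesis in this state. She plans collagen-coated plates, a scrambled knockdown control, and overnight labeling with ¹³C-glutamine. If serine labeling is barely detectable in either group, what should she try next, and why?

Model answer. Failure in the control as well as the test group suggests a problem of delivery. Tracers are often restricted to existing nutrients for fear of disturbing an adapted state, even when those nutrients supply little of the relevant precursor. That caution can be unnecessary if another substrate arrives much faster than the adaptation fades.

Here the adaptation has taken five days, and the precursor is 3-phosphoglycerate. Glutamine probably labels it poorly, as in galactose-grown cell lines, which she can check in the same extracts. If so, concluding that myotubes make no serine, or that the knockdown is harmless, would be unjustified.

She should try glucose as a brief tracer while keeping galactose as the growth sugar. On day five, she should spike concentrated [U-¹³C₆]glucose into the medium already on the cells and quench at least three wells per group at 10 and 30 minutes. Myotubes may handle the pulse differently from dividing lines, so a pilot must find the lowest dose that labels 3-phosphoglycerate well and confirm similar labeling in both groups. Pool sizes from unpulsed wells would help reveal a block that glucose reverses within minutes. If the block survives the pulse, the knockdown should show lower M+3 phosphoserine and serine despite an equally labeled precursor.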